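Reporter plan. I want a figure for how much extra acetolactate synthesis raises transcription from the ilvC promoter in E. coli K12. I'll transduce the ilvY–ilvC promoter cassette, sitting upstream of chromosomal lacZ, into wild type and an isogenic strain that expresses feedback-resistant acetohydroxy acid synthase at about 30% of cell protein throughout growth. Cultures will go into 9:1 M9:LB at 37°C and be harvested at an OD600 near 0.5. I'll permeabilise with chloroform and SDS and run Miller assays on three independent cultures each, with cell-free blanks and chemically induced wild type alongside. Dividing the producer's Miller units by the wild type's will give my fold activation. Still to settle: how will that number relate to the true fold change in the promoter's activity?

Miller units reflect translation and growth as well as transcription, so the ratio requires both strains to express lacZ equally well per initiation. Could the synthase upset that? At 30% of cell protein, it will. Displacement alone cuts other proteins' share by roughly a third, and competition for ribosomes and slower growth could deepen the loss. Neither blanks nor induced wild type carry this burden. I'll add a strain expressing catalytically inactive synthase at the same level, and measure a constitutive promoter driving the same lacZ transcript in each background for normalisation. The raw ratio will mix activation with burden and probably understate the true fold change, perhaps by roughly 1.5- to 2-fold.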